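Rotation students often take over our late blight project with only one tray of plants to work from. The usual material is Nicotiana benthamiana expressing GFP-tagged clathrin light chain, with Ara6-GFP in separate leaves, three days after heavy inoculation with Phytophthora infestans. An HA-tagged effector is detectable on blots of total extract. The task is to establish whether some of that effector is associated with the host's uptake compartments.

Most people would first clear the extract at 30,000 × g and look for coated vesicles at 100,000 × g. That throws away the best material. Plant clathrin lingers on early endosomes, which probably explains why effector co-purifies chiefly from the slower pellet.

1. Omit detergent throughout, because it dissolves the compartments. Homogenize and remove debris.
2. Collect pellets at 30,000 × g and then 100,000 × g. Label the first "main sample" so that nobody discards it.
3. Resuspend and capture them separately on anti-GFP beads. With scarce material, do the main sample first, as it is likelier to work.
4. Judge eluates from matched tissue amounts by HA signal and by HA divided by captured GFP. Crude bands and endosomal markers can appear in both fractions, so neither identifies the better one.
5. Confirm that capture excludes unrelated organelles and an HA-tagged secreted protein that stays outside cells, since pellets are mixtures.
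6. Compare both pellets again whenever the cargo or spin changes, because the evidence for this preference is narrow and qualitative.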